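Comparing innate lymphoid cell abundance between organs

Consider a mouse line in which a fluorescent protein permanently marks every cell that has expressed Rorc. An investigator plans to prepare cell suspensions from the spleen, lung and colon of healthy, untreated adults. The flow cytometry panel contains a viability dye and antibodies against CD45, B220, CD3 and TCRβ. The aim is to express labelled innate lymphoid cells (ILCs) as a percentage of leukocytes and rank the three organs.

This panel needs one more antibody, against CD5. T cells carry the same fate label as the ILCs and far outnumber them, so even a small escape from the CD3 and TCRβ gates can overwhelm the count. Expect CD5-positive T cells to form up to about half of the conventional gate in colon and about three quarters in lung and spleen. The resulting inflation, roughly twofold to fivefold, differs between organs and can therefore alter their ranking.

First, stain for CD5 together with the other markers. Assign it a separate channel so that the cells it removes remain visible.

Second, select live, single, CD45-positive cells that lack B220, CD3 and TCRβ and express the reporter.

Third, plot CD5 for this population and retain only the negative cells. Place the boundary using a fluorescence-minus-one control, which contains every stain except CD5, and the sample's own T cells as a positive reference.

Fourth, measure the CD5-positive fraction, f, in every sample and calculate:

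Corrected frequency = apparent frequency × (1 − f).

This assumes that all CD5-positive events are contaminants and all others are ILCs. If the apparent frequency were 0.4% and f were 0.75, the corrected value would be 0.1%.

One option for checking purity is to sort both CD5 fractions and measure the T cell receptor transcripts Trac and Trdc by quantitative PCR. Include αβ T cells, γδ T cells, monocytes and ILCs from RAG1-deficient reporter mice as references. In spleen, expect abundant Trac in the discarded fraction and a little of both transcripts in the retained one.

Because the label is permanent, add RORγt staining if current group 3 ILCs must be distinguished from former expressers. For the comparison planned here, rank the organs by their CD5-negative frequencies.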